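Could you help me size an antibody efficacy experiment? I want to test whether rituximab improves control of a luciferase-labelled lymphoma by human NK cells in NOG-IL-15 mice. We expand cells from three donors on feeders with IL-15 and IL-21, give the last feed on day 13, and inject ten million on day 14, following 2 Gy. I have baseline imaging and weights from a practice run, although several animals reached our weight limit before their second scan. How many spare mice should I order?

Fix the early losses before ordering spares. NK cells straight from stimulation can cause rapid, donor-dependent weight loss, which would bias your survivors, and 2 Gy is probably excessive for this strain.

1. Give 0.9 Gy on day 10.
2. Wash the cells on day 12 and reseed them with no cytokines, not even IL-15.
3. Recount and inject on day 14.

Engraftment and antibody-dependent killing should be preserved, but laboratories disagree. Check both in a pilot covering every donor, with daily weights and irradiation-only controls, and then set your group sizes.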